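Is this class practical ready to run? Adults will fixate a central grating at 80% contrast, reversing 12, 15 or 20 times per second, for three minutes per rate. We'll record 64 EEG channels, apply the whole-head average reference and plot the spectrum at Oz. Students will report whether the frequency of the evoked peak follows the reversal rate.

You're measuring a compact source against a baseline gathered mostly from far away. That leaves in whatever background the source shares with its surroundings, which matters when the answer depends on detecting a faint signal.

In a contrast sweep, it does. There, referencing to the mean of Oz, O1, O2, POz and Iz can cancel proportionally more posterior noise than response, giving higher z-scores and more repeatable thresholds.

Your spectra will probably contain that same noise. But your students are reading the position of a strong peak, with minutes of data behind it. Changing the reference only adds and subtracts channels, so it can alter the peak's height and the floor around it, but cannot move it to another frequency. Either reference will give them the same answer. Keep the whole-head average and run the practical as written.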